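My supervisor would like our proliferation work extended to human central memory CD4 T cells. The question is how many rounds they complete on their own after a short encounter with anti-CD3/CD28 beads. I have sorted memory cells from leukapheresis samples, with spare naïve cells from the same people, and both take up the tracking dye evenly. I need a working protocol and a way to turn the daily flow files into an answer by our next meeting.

My instinct is to shut off IL-2 with antibodies and add nothing, so that secreted cytokine cannot stretch the response. But naïve cells treated that way die, leaving little to measure just when division levels off. The remedy for them is to supply IL-2 while blocking both IL-2 and CD25. Even about threefold more than the antibodies neutralize sustains them without lengthening the burst.

That knowledge rests on one group's naïve-cell work. Memory cells may respond differently to the leftover IL-2, so my first run must validate the dose, with the spare naïve cells as a reference.

1. I'll stimulate labeled cells for 42 hours, using beads at 1:1 and IL-2 at 100 U/mL.
2. I'll take out the beads, wash twice and count a starting sample.
3. My measurement wells will receive complete medium with all three additions: recombinant human IL-2 at 31.6 U/mL, anti-IL-2 clone MQ1-17H12 at 5 µg/mL and basiliximab at 1 µg/mL. I can't drop basiliximab and expect the same behavior.
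4. A second set will get just the antibodies, to expose any division driven by my supplement. A third will get just medium, to show the influence of the cells' own IL-2.
5. On each of the next four days, I'll record absolute live numbers, N_i, for every generation i, and stain for Myc, which governs how long cells keep cycling.
6. I'll correct for doubling with C_i = N_i/2^i. Survival is ΣC_i relative to the starting sample, and mean division number is Σ(i × C_i)/ΣC_i. Its peak is what I'll report.

I'll accept the dose if late survival improves while Myc loss and mean divisions track the antibody set for as long as that set is countable. If memory cells divide further, I'll titrate IL-2 downward and repeat. Should donors differ in survival only in plain medium, I'll measure supernatant IL-2 and surface CD25 before calling the difference intrinsic.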